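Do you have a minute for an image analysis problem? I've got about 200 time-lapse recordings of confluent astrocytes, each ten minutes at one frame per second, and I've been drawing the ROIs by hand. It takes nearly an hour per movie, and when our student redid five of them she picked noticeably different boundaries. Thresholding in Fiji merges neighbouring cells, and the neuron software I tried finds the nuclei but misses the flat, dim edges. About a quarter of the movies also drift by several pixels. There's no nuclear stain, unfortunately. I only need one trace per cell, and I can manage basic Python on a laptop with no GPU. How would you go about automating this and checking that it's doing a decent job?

I'd correct the drift, reduce each movie to a summary image, and segment that with Cellpose, fine-tuned on your hand-drawn ROIs. Segmenting one image per movie is quite manageable without a GPU.

Register every movie with pystackreg in translation mode, or scikit-image's phase_cross_correlation, against an average of the first 20 to 30 frames. Crop the borders and watch a few results, since calcium waves can fool registration. Then make a mean projection and a standard deviation projection. The mean retains quiet cells, while the standard deviation often reveals dim edges. A square-root transform helps too, but use it only for segmentation.

Install Cellpose 3 and use cyto3, as the newer SAM model is much slower on a CPU. It needs no nuclear channel. Start with the mean image, enter your typical cell diameter, and lower the cell probability threshold to about -2 if edges are missed. Then fine-tune on five to ten fully outlined images spanning your conditions, checking that the old ROIs fit the registered movies. Train overnight or on Colab.

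Shrink each mask by two pixels to limit contamination from neighbours, extract its mean intensity from the registered movie, subtract background and calculate ΔF/F. A low percentile, such as the tenth, makes a reasonable baseline for intermittently active cells.

For validation, keep the five movies you both outlined out of training. Count missed, merged and split cells, and compare traces, amplitudes and event rates. If the software agrees with each of you about as well as you agree with each other, it's good enough. Check that errors are similar across experimental groups, then freeze the settings and save an outline overlay for every movie.

If boundaries remain ambiguous, click once per cell in napari and use small, fixed discs. That takes minutes per movie and gives consistent cell-body traces, although it misses peripheral events. For future recordings, a Hoechst image at the end would provide those centres automatically.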